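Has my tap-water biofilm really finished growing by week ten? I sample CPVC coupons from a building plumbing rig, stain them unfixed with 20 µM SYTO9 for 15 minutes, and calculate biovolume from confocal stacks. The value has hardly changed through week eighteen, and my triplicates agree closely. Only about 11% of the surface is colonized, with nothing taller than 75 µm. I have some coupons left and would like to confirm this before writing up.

Most people would image more fields, but that would only make any staining bias more precise. Thin, patchy biofilm can still contain clusters whose outer layer alone lights up. Their populations can grow several times over with little change in fluorescent volume.

Instead, cut XZ and YZ views through the biggest clusters in your existing stacks. Arches with dark interiors mean that you should treat your values as minimums. Poor dye entry is a likely explanation, though voids and light loss are possible, so see whether longer staining brightens the centers on a spare coupon.

Spread the remaining coupons over several dates and image just half of each. Give the other half about three minutes of sonication in filtered, dechlorinated water, then pool that liquid with scrapings and rinses. Count total and intact cells by flow cytometry, and measure ATP with and without 0.1 µm filtration, taking the difference as intracellular. Scale each concentration by pooled volume over sampled area.

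Solid clusters with steady counts and ATP support your plateau. Hollow clusters with rising counts and ATP indicate that it is still growing.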